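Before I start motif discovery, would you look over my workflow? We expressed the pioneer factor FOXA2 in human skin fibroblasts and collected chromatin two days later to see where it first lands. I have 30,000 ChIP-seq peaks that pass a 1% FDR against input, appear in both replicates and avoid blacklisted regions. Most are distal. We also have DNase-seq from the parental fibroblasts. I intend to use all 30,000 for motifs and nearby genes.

Go ahead with the full set. Discarding peaks outside DNase-sensitive regions is appropriate when a factor depends on open chromatin, because its significant calls in closed, mostly distal DNA often fail validation. FOXA2, however, is a pioneer and can engage nucleosomal DNA. Sites that were closed in the parental cells are expected, and they belong in your answer.

Run motif discovery around the summits, assign nearby genes and confirm a sample by ChIP-qPCR as you normally would. Use the DNase data simply to label which sites were open beforehand.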